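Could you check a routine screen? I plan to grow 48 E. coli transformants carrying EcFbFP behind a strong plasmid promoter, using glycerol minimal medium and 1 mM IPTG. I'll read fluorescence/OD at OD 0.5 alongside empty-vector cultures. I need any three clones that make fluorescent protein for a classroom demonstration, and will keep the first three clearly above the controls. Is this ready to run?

Most people would ask about the cells' own fluorescence, but your empty-vector cultures account for that.

A subtler matter is that you are judging expression by the protein present, which understates synthesis wherever protein is being destroyed. In your medium, heavily expressed EcFbFP can dim despite a constant promoter, through degradation and possibly scarce flavin. This may well happen in your wells.

It misleads, though, only if you interpret the signal's size, trend or absence. You just want three positives. Losing reporter cannot make a nonexpressing clone produce it, and overlooking a good clone doesn't invalidate those you keep. Go ahead, using 450 nm excitation and 495 nm emission, and take the first three that clearly exceed the controls.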